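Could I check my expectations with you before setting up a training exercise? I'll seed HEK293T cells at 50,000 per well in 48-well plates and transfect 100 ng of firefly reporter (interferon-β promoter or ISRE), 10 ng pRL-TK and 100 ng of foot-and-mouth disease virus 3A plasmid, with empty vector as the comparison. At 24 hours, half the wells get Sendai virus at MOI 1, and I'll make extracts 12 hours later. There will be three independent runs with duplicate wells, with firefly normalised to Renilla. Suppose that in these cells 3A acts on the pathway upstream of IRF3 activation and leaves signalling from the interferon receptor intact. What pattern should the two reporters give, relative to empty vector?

I'll start with what drives each reporter. Sendai virus RNA activates RIG-I, which signals through MAVS and TBK1 to IRF3. The interferon-β promoter depends heavily on IRF3, so a block upstream should reduce its induction.

I might be tempted to think that an intact interferon receptor pathway would spare the ISRE reporter. But the stimulus here is virus, which reaches the ISRE by two routes: IRF3 binds many ISRE sequences directly, and secreted interferon activates ISGF3. Both begin with the signalling that 3A inhibits.

Could untransfected neighbours release enough interferon to rescue the ISRE signal in cells carrying 3A? To erase the difference, that interferon would have to supply nearly all of the normal response. HEK293T cells usually transfect well, direct IRF3 activation contributes substantially, and Sendai's C proteins dampen receptor signalling in infected cells. I would therefore expect some softening of the inhibition at most.

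I also wonder about normalisation, since a membrane-associated viral protein could affect general expression. However, a general effect would largely cancel in the ratio, and 3A would have to shift Renilla selectively and substantially to create or hide inhibition. That seems unlikely at this dose, and the raw Renilla counts and uninfected wells should reveal it.

So I expect Sendai virus to induce both reporters strongly with empty vector, and 3A to reduce the induction of both, probably partially and not necessarily equally. Uninfected wells should stay near baseline with either plasmid. The lower ISRE signal is fully compatible with intact receptor signalling. If you want trainees to see that directly, add uninfected wells treated with interferon-β, where ISRE induction should be about the same with 3A as with empty vector.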